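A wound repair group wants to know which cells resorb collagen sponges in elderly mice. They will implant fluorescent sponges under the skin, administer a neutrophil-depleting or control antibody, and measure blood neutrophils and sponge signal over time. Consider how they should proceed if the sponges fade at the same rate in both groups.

1. What is the usual interpretation, and what is wrong with it?

It is that neutrophils are unnecessary, which assumes that they are missing from the sponge. In young mice with hyaluronic acid cryogels, depletion can remove nearly all circulating neutrophils while sparing around a sixth of those in the implant. Whether this extends to collagen or old animals needs checking.

2. Which measurement matters most?

They should count neutrophils in and around sponges from both groups, on day 1 and when controls are about half resorbed. Intracellular Ly6G staining reveals cells whose surface marker is hidden. Remaining cells leave the question unanswered. Absence throughout normal resorption, confirmed with an independent marker, shows that neutrophils are dispensable.

3. What should follow if neutrophils remain?

They should compare gp91phox-deficient mice with matched controls, and track resorption as cells return after irradiation and marrow transplantation. A stall in the mutants shows oxidase dependence, but macrophages are affected in both tests. The group should run both and use separate lineage deletions of gp91phox before assigning an oxidase effect to either cell.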